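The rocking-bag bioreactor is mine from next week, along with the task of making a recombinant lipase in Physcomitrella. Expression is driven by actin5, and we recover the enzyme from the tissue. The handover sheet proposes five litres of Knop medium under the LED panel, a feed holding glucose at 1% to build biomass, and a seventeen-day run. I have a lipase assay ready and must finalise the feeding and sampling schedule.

The glucose feed stands out, because this is illuminated moss using actin5. Seventeen days on 1% sugar could forfeit most of my lipase without buying extra growth. That evidence comes from flasks, but I have no reason to think a bag protects against it.

I will cancel the feed and compare sugar-free runs with and without 10 µM 1-naphthaleneacetic acid, in triplicate. This auxin induces caulonema as sugar does, yet tends to increase product. Sampling throughout, I will harvest when lipase per gram times fresh weight peaks, possibly soon after the first week.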